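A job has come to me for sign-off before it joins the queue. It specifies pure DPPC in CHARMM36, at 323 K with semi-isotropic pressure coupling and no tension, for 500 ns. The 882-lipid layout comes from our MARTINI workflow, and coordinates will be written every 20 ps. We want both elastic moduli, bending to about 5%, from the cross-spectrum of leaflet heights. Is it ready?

Most of these settings belong to the model we're running, but the dimensions were settled with its coarser cousin. Design rules absorb the reach of the system they were developed on, and so credit its successor with the same reach. I remember this from RNA editing. Guides placed next to a methyl mark suit some editors, yet can fail with one that uses a bare catalytic domain, possibly because it holds RNA less well.

For us, reach means how short a ripple the two leaflets still share, set by the decoupling wavevector qd. This box is about 16.7 nm wide, so its first magnitudes are 0.38, 0.53, 0.75 and 0.84 nm⁻¹. The workflow counts on all four. In CHARMM36 only two fall below 0.9qd, and we'd spend the allocation without separating bending, tilt and decoupling.

I'm sending it back. With qd at 0.82 nm⁻¹ instead of MARTINI's 1.1, the layout is too small, and extra time adds no wavevectors. I'll request 1,800 lipids and a fit that frees qd along with both moduli, starting below 0.74 nm⁻¹. Even then, two-thirds of a microsecond leaves around 7% uncertainty, so I'll ask for considerably longer.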